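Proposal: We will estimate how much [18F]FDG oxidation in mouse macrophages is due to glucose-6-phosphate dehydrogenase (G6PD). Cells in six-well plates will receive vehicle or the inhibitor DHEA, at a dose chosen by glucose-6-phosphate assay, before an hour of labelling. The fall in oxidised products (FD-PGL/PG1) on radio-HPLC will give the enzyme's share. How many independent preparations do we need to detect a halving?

Review: The calculation assumes that a drug calibrated on one substrate will do the same to another, inside a cell. Inhibition may depend on which molecule the enzyme is handling, and a drug may also change a product's supply or removal. Replication corrects neither.

Here the dose rests on glucose-6-phosphate, while the signal comes from FDG-6-phosphate. In some cancer lines, DHEA and the more specific G6PDi-1 can raise FD-PGL/PG1 and tracer uptake, although G6PD knockdown lowers the metabolite. Laboratories disagree, and for macrophages this is only a suspicion, but you could obtain a precise, negative "share" for an enzyme that makes most of the product.

Since inhibition with the natural substrate does not give even the sign of your effect, run a pilot before fixing numbers. Assay lysates with each sugar phosphate separately, with and without DHEA, starting at 30 mM substrate and 0.6 mM NADP+ and reading at 340 nm. In intact cells, knock down G6PD and the other candidate, hexose-6-phosphate dehydrogenase, separately, immunoblotting both at about 72 hours. Base the replicate number on the size and scatter of the knockdown effect.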